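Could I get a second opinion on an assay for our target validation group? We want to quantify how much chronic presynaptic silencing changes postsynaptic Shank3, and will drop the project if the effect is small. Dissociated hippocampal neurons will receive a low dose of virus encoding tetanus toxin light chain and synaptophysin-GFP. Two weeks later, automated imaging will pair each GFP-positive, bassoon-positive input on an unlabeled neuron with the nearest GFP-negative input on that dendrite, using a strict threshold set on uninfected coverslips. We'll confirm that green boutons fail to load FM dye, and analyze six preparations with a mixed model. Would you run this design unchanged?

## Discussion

What could make a real effect look small here? Incomplete silencing could, but the FM test covers that. Toxin in the postsynaptic cell is a concern, though choosing unlabeled neurons reduces it. Pairing handles differences between dendrites, and six preparations are reasonable if the decision rests on the confidence interval.

Are the control inputs really active? I need to compare how much protein silences a bouton with how much makes it visible. The light chain is an enzyme. A bouton holds roughly ten thousand synaptobrevin molecules or a few times that, replaced over days. A few enzyme molecules, each cutting once a minute, could keep up. Clearing a strict imaging threshold probably takes tens to hundreds of GFP molecules. So over two weeks, I expect silencing to extend below the detection limit. A threshold from uninfected coverslips limits false green calls but says nothing about missed ones.

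Does the low dose rescue this? Only partly. It reduces the number of infected cells, but also favors low copy numbers and dim expression. If a tenth of inputs are green and another twentieth are invisibly silenced, the bias is trivial. If a third of the negative inputs are silenced, a true 30 percent loss of Shank3 reads as about 22 percent. Counting green boutons cannot tell me which case applies. I think some hidden silencing is likely, but I am unsure of its extent. It pushes toward the result that would end the project.

I would therefore make one change. Extend the FM test to the GFP-negative, bassoon-positive neighbors, and compare their loading with boutons on uninfected sister coverslips. If they match, run the design as planned. If failures are more common, use only FM-positive inputs as controls before accepting a small effect.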